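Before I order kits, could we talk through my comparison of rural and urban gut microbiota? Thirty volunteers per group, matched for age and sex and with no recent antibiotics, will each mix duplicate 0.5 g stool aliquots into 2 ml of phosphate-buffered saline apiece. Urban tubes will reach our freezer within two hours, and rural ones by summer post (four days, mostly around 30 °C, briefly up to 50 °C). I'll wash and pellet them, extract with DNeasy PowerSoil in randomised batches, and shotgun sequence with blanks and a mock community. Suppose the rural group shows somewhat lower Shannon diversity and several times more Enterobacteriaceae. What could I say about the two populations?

Your final numbers describe the DNA left in each pellet, so it helps to follow the bacteria there from the donor. Mixing stool into saline disperses its nutrients and introduces oxygen, and nothing in the buffer stops growth. Urban tubes have little time to change. Rural tubes spend four days near 30 °C, effectively as cultures, in which Enterobacteriaceae are well placed to multiply. A severalfold rise takes only two or three doublings, and there is time for many more. A brief spell at 50 °C won't sterilise the tubes, though it may damage some species more than others.

Meanwhile, some oxygen-sensitive anaerobes will die and lyse. Their DNA is degraded or released into the liquid, which you discard when you wash and pellet. Freezing and thawing in saline adds to that loss in both groups, but probably more in the already damaged rural cells. Sequencing then reports proportions, so growth and selective loss together would raise Enterobacteriaceae and probably lower Shannon diversity. These effects could easily produce your entire result.

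Your blanks, mock community and randomised batches would all look fine, because the change precedes extraction. Duplicates sharing a journey would agree too. Since every rural sample is posted and no urban sample is, statistical adjustment cannot separate residence from transport, and removing Enterobacteriaceae reads won't restore the lost organisms.

You could therefore say nothing reliable about how the populations differ on these measures. The likeliest explanation would be transport, which could even conceal higher rural diversity. Before ordering, switch both groups to the same stabilising collection kit, such as DNA/RNA Shield or OMNIgene GUT, check its temperature limits, and extract from the whole suspension without washing. Split a few stools between immediate freezing and a simulated four-day journey, including the heat spike, to confirm that the profiles hold. Prompt local freezing and dry-ice transport would also work.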